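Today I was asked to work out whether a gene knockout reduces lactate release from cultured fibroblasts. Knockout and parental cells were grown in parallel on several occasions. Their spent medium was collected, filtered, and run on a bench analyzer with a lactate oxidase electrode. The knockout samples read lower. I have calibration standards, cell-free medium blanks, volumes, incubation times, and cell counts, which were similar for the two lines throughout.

The electrode consumes lactate, but could that have changed the cells? A consuming sensor expressed inside them would worry me, because even uninduced expression might distort or reverse the genotype difference. This enzyme sits in the analyzer and touches only filtered medium, so my cultures were already sensor-free.

I will do the usual calculation. I will subtract the medium blank from each calibrated concentration, multiply by volume, and divide by average cell number and incubation time. Then I will report the knockout-to-parent ratio, with a confidence interval across independent experiments.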